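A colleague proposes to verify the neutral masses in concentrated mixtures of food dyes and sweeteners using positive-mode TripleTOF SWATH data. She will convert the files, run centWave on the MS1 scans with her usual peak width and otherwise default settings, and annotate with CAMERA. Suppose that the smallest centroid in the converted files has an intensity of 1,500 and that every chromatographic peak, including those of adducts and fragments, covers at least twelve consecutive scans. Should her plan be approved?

The setting worth reviewing in such a workflow is `prefilter = c(3, 100)`. With MSConvert-centroided TripleTOF runs of standards or urine, it commonly leaves the protonated ions in place and removes most of their adducts and fragments. Peak detection then appears successful even though CAMERA cannot assign many of the masses, and the filter should be switched off.

That loss requires traces to fail a specific test, namely having three scans above an intensity of 100. Her lowest centroid is fifteen times that intensity, and her shortest peak has four times the required number of scans. These values describe the converted files, which are what centWave actually reads, so any difference from the PeakView scale is irrelevant. Every one of her peaks passes, and disabling the filter would rescue none of them.

She should pick peaks, group them, annotate adducts and compare the inferred masses with the ingredient lists in her normal way. Any unassigned compound calls for the routine look at its spectrum and grouping. The plan is approved with the default prefilter unchanged.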